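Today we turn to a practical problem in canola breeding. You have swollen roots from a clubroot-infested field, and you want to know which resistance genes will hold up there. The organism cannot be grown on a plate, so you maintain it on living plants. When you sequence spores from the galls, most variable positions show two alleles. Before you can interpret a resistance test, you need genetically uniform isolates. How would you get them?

Most people suggest one spore per plant, but expect roughly nine failures in ten. Use all the spores inside one intact host cell, and most pots will develop galls. You might predict that thousands of spores would carry the whole mixture along. In fact, the isolate is usually nearly pure. Probably one genotype dominates each cell, and seedling infection may narrow things further.

First, grow the population on susceptible canola for about five weeks at 20°C. Sections should show mature, densely packed spores without decay. Keep some tissue for parental DNA.

Second, chop fresh galls into protoplast buffer with 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in darkness at room temperature.

Third, pick sharply outlined, spore-filled cells under an inverted microscope. They retain their original shape. Internal boundaries mean several cells, so reject those, along with any that leak.

Fourth, carry each through fresh water drops until you see no free spores. Those strays could bring the mixture back.

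Fifth, vortex each cell gently with small beads in 100 µL of water for about 12 minutes. Apply it to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.

Sixth, verify every isolate, because occasionally one remains mixed. Screen with markers that show both alleles in the parent, then sequence purified spores from parent and isolates to at least 40×. Filter identically, with depth of at least 10 and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise re-isolate.

Finally, test several isolates per gall on lines carrying single resistance genes, since one cannot represent a field.

This method rests on one laboratory's work with Canadian strains in fresh, chamber-grown canola galls, so your own purity check matters. Rare genotypes can escape it, so avoid the word "clonal."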